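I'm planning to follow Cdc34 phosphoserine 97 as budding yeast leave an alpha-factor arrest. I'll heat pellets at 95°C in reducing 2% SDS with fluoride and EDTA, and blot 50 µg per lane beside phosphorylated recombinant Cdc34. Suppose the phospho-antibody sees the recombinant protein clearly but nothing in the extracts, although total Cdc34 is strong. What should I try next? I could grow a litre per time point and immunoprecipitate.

Most people would blame the antibody, but a clear recombinant band would show that it works.

Notice, though, that your control joins the experiment only at the gel. A standard that skips a step cannot report losses during that step, and concentrating the product afterwards may just repeat the failure. Your cells go through extraction and your recombinant Cdc34 doesn't, so you could mistake a lost signal for a rare modification and spend litres of culture on more blank lanes.

Heating cells in SDS can abolish the serine 97 signal while leaving total Cdc34 detectable, despite fluoride and EDTA. Nobody knows which part of the treatment is responsible, but bead lysis can reveal this site without enrichment.

Before scaling up, freeze two pellets from one culture in liquid nitrogen, and extract one as planned. Resuspend the other in 300 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100 and 50 mM NaF with protease inhibitors. Give it three one-minute rounds with 0.5 mm glass beads, cooling between them, and leave it unheated in loading buffer. Probe 50 µg of each with both antibodies. If only the bead extract gives a band, use that method for the time course. If both are blank, spike in your phosphorylated standard before lysis to check recovery, and only then consider immunoprecipitation.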